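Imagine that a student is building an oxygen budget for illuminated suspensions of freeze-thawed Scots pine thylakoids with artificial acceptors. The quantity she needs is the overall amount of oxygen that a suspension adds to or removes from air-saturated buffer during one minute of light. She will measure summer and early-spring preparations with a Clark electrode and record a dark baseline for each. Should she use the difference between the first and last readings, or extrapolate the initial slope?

Let C be the oxygen concentration in a sealed chamber of volume V. If P is the production rate, U the light-driven uptake rate and b the dark baseline slope, then dC/dt = (P − U)/V + b.

Integrating over an illumination time t gives the net light-induced exchange, V × (C_end − C_start − bt). Adding back the dark change would be appropriate only for any part of it caused by the sample and not by the electrode. The expression holds whether or not the trace bends, whereas extrapolating the initial slope assumes that P − U stays constant.

Trouble arises when such a result is taken to mean P alone. Thawed pine thylakoids can consume enough oxygen in the light to hide working photosystem II, so seasonal comparisons of its activity require nitrogen purging.

This student, however, wants the overall exchange at ambient oxygen. U belongs in her answer, and removing oxygen would change the quantity being measured. A negative spring value simply means net consumption. She should keep the air-saturated buffer and use the baseline-corrected difference between the first and last readings.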